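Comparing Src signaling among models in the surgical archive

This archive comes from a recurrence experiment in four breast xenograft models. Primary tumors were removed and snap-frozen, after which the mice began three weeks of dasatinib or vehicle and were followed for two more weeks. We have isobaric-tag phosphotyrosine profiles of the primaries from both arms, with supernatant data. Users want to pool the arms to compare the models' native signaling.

1. Pool the primaries from both arms within each model, because all were frozen before dosing began. Pooling is unsafe when tissue has been through weeks of dasatinib, which can depress phosphorylation of Src family kinases and other targets for one to three weeks afterward. This tissue never met the drug, so discarding an arm would only waste replicates.
2. Normalize to the channel medians of the unbound supernatant. This corrects unequal input while keeping real differences in total phosphotyrosine.
3. Review tumor sizes and freezing delays, since surgical ischemia can change phosphorylation regardless of arm.
4. Divide each model's mean intensity at each site by the cohort mean. This gives all four models a common reference.
5. Submit sites elevated more than 1.5-fold to kinase enrichment, because a set of substrates can say more about pathway activity than the kinase's own phosphorylation.
6. Describe the results as untreated baselines, with no adjustment for later dosing. Keep any link to recurrence exploratory, as so few models cannot establish a predictor.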